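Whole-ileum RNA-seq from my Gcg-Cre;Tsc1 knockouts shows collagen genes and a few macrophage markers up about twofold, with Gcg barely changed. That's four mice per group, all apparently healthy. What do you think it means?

It suggests mild stromal expansion or early fibrosis. L cells are too rare to supply those transcripts, and flat Gcg argues against their expansion.

- If yours is the BAC Gcg-Cre, I'd first suspect Tsc1 deletion in the stroma itself, since it also recombines in GLP-1-negative mesenchymal cells in villus cores. Look for reporter and phospho-S6 there, co-staining for vimentin and αSMA, as either alone may miss some. Use adults, because the labelling appears after birth.
- Sampling differences in muscle, mesentery or Peyer's patches could also do it. Check their markers per mouse, along with cage effects and adjusted p-values.
- Altered L-cell secretion is less likely, but plasma GLP-1 would help test it.

Start with the per-mouse plots, then stain matched segments with picrosirius red and F4/80. If PCR on separated stroma shows Tsc1 recombination, use Villin-Cre or a validated knock-in Gcg driver to test the epithelial contribution.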